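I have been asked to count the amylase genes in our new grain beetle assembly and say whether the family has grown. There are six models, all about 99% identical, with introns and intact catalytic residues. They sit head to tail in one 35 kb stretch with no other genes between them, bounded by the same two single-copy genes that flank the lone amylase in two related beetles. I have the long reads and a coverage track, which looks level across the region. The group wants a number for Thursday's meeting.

The usual approach is to count intact models as paralogs, and its weakness is that it never asks what was actually repeated. A large DNA virus integrated many times can bring one host-like gene along in each copy, complete with introns, conserved motifs and normal depth. I would suspect that if the similarity between loci ran on through neighboring genes for tens or hundreds of kilobases. I would then reconstruct the shared unit and compare its copy number with my gene count.

Here I can already see the unit. Six copies in 35 kb means about 6 kb each, holding an amylase and nothing else. The array occupies the ancestral position between ordinary beetle genes, and it leaves no room for a large virus. There is nothing to reconstruct.

So I will treat this as a tandem array. I will confirm that long reads support the joins between copies, check each reading frame, and build a tree with the relatives' genes. If those hold, I will report six host paralogs, noting that either recent duplication or gene conversion could explain their similarity.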